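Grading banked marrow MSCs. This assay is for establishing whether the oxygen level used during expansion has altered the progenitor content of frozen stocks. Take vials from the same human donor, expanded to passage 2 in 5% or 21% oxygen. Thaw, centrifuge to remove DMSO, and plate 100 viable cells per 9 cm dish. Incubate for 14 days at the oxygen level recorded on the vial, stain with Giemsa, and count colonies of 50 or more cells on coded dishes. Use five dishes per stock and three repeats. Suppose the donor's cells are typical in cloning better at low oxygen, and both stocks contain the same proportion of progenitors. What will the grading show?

I need to think about what a colony represents. It requires a progenitor to be in the dish, and it requires that cell to attach, survive and divide about six times or more within 14 days. The count therefore reflects both the content of the vial and the conditions in the incubator.

Here each stock goes back into the oxygen level at which it was expanded. The dishes receive equal numbers of progenitors on average, but those from the 5% stock spend two weeks in the condition where this donor's cells clone better. At 21%, isolated cells face more oxidative stress, and more of them will arrest or grow too slowly to reach 50 cells. Expansion oxygen and assay oxygen are completely confounded, and coding the dishes cannot separate them.

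Could the effect be too small to matter? With equal progenitor content, it is the only systematic difference expected. As a rough illustration, a 1.5-fold cloning advantage would give 30 colonies against 20, which fifteen dishes per stock should readily detect. I also consider unequal recovery from freezing, but plating by viable count removes much of that, and nothing here suggests a difference large enough to cancel the oxygen advantage.

I expect the grading to show more colonies, probably larger ones too, from the 5% stock. It will falsely suggest that low-oxygen expansion preserved more progenitors, when the difference arose during the assay. I would plate both stocks at one common oxygen level, preferably 5%, or better still split each thawed vial between 5% and 21% and compare the stocks within each level. Under the stated assumptions, the two stocks should then give similar counts at the same oxygen level, with both scoring higher at 5%.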